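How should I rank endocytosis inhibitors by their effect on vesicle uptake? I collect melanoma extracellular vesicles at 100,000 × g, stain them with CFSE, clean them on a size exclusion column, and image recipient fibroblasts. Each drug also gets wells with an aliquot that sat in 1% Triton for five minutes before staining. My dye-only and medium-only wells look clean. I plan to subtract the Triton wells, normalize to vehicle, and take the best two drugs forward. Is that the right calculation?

**Best answer:** Hold off on subtracting until you have confirmed that the Triton aliquot lost its labeled particles. Brief treatment can leave nearly the full signal, even with clean blanks, because both surviving vesicles and protein aggregates carry CFSE and elute early. You could end up subtracting real uptake and ranking drugs on noise.

Start with your vehicle wells, dosed with equal eluate volumes from equal input. Calculate 100 × (Triton − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations. Use a dilution series to confirm that a large loss would be visible.

Then examine both eluates by particle counting, fluorescence, and electron microscopy. If bilayers persist, pilot a larger detergent volume and longer exposure. If fluorescent particles lack bilayers, try a density gradient. These are reasoned precautions, and the evidence on how often they are needed is thin.

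While the residual stays high, subtract dye-only wells and describe your ranking as inhibition of cell-associated CFSE signal. Your best drug might be blocking the entry of aggregates.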